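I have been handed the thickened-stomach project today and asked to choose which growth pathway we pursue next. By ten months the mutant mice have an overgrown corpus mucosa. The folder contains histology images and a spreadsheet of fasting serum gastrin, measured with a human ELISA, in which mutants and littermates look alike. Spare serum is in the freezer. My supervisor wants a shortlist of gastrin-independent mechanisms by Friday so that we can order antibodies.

Most people would start with EGF receptor ligands, and I nearly did. But the whole shortlist depends on that flat gastrin result, and nothing in the folder shows that this kit detects raised mouse gastrin. A human kit can miss it even when others have published with it. That is thinly documented and may not apply to ours, but I can check.

First I need sera from four acid-deficient mice with established high gastrin and four matched normals. I will run them on our kit, adding spikes and a high serum diluted into the normal range. Spikes and linearity alone would not convince me, since neither proves that the signal is mouse gastrin.

I will exponentiate the difference in mean log concentrations and its Welch limits. If the known groups separate by about the expected amount, I can use our mutant interval to judge gastrin's role. If they barely separate, the spare serum goes for a mouse-validated radioimmunoassay. Meanwhile I will count parietal cells per gland, keep gastrin on Friday's list and hold the antibody order.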